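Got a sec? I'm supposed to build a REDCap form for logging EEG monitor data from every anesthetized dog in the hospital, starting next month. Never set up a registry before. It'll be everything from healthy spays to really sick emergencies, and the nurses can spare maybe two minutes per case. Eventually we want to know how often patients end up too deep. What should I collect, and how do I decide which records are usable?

I'd log every dog on one short form and decide usability afterward by fixed rules. If nurses enter only the good traces, you'll probably lose the sickest dogs and underestimate excessive depth.

Define "too deep" first. Depth indices are mostly derived from humans, so I'd use burst suppression, for example a suppression ratio above 10% for at least a minute, agreed with your anesthesiologist. Have the monitor export its data, because nurses can't reliably summarize that in two minutes.

- Nurses enter patient ID, date, ASA status, emergency status, procedure category, maintenance agent and monitor ID.
- They also tick whether EEG was recorded (and if not, why), and whether there was electrode trouble, hypotension, hypothermia or known brain disease. The last three can suppress EEG without excess anesthetic.
- Someone else adds age, breed, weight, drugs, anesthesia times and end-tidal agent concentration from the medical record.
- The export supplies the index, suppression ratio, signal quality, artifact percentage, muscle activity and raw EEG.

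Make each anesthetic one record, use buttons instead of free text, and synchronize the monitor clocks with the anesthetic record.

Judge quality minute by minute, counting a minute as valid when it passes the manufacturer's signal quality threshold, but don't reject it on artifact flags alone. In dogs, SedLine sometimes flags heavy suppression as artifact, so you could discard the very episodes you're counting. Other monitors may differ. Have someone review flagged stretches and suspected suppression, even when artifact is low. A nearly flat raw trace with little muscle activity and acceptable impedance suggests suppression and should count as valid. A reasonable starting rule is that a usable case has valid data for 70% of maintenance after that review. Keep failed records with a reason code.

Report both the percentage of dogs with an episode and the percentage of valid time spent too deep, since longer anesthetics offer more chances. Break these down by ASA status, alongside how many records were unusable, and compare results with and without the flagged minutes.

Pilot it on 20 cases, timing the nurses, seeing whether your monitor flags flat traces, and checking that the exports open, since some monitors overwrite data quickly. Once you're live, compare entries with the anesthesia schedule weekly to catch missed dogs.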